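A hasty reader of a PET scan takes radioactive bone as proof that injected, metal-labelled cells have settled there. Much of that signal can be metal that dying cells released into the circulation, so homing is exaggerated.

Single-cell secretion assays have a similar weakness. Each cell occupies an open particle that captures its antibody, but antibody from other cells lands there too during loading. In both, the signal can reach places its source never occupied.

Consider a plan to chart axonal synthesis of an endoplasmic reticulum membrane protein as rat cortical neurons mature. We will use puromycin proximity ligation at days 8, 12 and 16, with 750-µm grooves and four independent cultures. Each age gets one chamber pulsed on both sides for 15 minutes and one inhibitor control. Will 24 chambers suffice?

The count assumes that a tag stays where it was attached, yet any that travels inflates its destination. Cell bodies stand in for the leaking cells and axons for bone. Increasing export with age could thus masquerade as increasing local synthesis.

Crossover is a real possibility: somatic puromycin alone can yield axonal puncta over this distance in this time. Its route is unknown, so rather than intercepting the traveller, restrict the labelling. Budget 36 chambers, three per age and culture. Pulse one on the axonal side and confirm blank cell bodies. Pulse another on the somatic side and measure axonal crossover. Give the third an axonal inhibitor before axonal puromycin. Always keep the treated side at the lower volume, and fix immediately.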